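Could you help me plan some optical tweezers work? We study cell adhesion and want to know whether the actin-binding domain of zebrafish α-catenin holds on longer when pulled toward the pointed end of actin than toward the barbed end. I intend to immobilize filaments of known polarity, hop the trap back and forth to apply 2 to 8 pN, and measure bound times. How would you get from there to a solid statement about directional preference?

Add slow ramps on the same protein preparation. A non-cross-linked mouse dynein stalk fusion looks directional under trap jumps but not detectably so under ramps. Your catenin may behave differently, but jumps alone can't check that risk.

Park the trap and drive the stage both ways along the actin at a nominal 5.6 pN/s. Settings run from about 0.025 pN/nm at 225 nm/s for a weak binder to 0.06 pN/nm at 90 nm/s for a strong one. Accept only bonds formed at zero force, and measure their true loading rate r(F) by fitting lines to the closing 200 ms. Beyond 0.5 pN, use k(F) = r(F)p(F)/S(F), where p is the rupture-force probability density and S is the proportion surviving to F.

Most importantly, superimpose the two assays' rates for each direction where both are well populated. If they barely overlap, gather more events at shared forces before judging. Where they agree, carry on with jumps in that range. Should they conflict, show both and state that the preference depends on protocol.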